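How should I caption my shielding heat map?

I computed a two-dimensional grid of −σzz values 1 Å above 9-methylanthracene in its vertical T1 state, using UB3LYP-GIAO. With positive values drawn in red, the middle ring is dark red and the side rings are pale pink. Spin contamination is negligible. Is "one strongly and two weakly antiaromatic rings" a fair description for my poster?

Best answer: The dark red is believable, but the pink might vanish with another method. Above the ring centers of small triplet acenes, expect UB3LYP to exceed full π-space CASSCF by around 10–30 ppm, even without spin contamination. Nonaromatic rings can thus turn pink.

Before captioning, calculate those three points using CASSCF-GIAO with a (14,14) π active space. On a tight budget, switch to UHF and change nothing else, as it usually errs the opposite way. Keep whichever labels match. If the side rings turn modestly negative, call them probably nonaromatic and quote both values.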